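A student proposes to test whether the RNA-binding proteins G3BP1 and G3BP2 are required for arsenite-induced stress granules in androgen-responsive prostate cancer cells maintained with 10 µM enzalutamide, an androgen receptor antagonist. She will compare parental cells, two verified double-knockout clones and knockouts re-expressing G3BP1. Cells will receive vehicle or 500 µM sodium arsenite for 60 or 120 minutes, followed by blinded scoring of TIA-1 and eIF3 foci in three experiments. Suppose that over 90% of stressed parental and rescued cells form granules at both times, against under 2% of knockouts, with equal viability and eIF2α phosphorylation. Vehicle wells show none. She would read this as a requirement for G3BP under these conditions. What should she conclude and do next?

The size of the effect sets a high bar for any rival explanation. A fall from over 90% to under 2% is at least 45-fold, and if she scores a hundred cells per condition, counting error is only a few percentage points. What could produce that gap other than the loss of G3BP?

The knockouts might simply be slower. Arsenite granules typically appear within about 15 to 30 minutes at this dose, so her later time allows at least four times the usual interval. A modest delay should show up as a rising fraction between 60 and 120 minutes, and there is none to speak of. Nor are the cells likely to be missing the stress signal or dying before they respond, since eIF2α phosphorylation and viability are equal.

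Enzalutamide deserves a thought, because blocking androgen signalling could alter translation or granule protein levels. However, every line receives it, unstressed cells have no granules, and stressed parental cells respond almost completely. The drug therefore neither creates the phenotype nor prevents assembly by itself. It could conceivably increase dependence on G3BP, but her claim is limited to these conditions, so a drug-free arm would answer a different question.

Could she be losing the marker while the granules remain? That would be a serious objection if she stained for G3BP, but TIA-1 and eIF3 report separate components, and both are scored blind. An accident of cloning also fails as an explanation, because two clones agree and restoring G3BP1 restores the response. Even if the rescue expresses more than the normal amount, it produces no granules in vehicle, so it is not simply forcing spontaneous condensation.

I am confident in her reading. G3BP is required for microscopically visible arsenite-induced stress granules in these enzalutamide-maintained cells over the two hours tested, and G3BP1 is sufficient to restore them in the double knockout. The design does not say whether either paralogue is individually necessary, and she has not claimed that. She should run it as proposed and, given those results, write up that conclusion.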